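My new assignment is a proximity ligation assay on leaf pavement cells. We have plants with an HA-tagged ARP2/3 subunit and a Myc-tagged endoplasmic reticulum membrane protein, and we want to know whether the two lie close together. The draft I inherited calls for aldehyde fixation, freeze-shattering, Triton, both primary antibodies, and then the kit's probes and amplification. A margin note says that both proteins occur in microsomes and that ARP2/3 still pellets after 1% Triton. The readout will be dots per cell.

A dot requires both partners to be present when the antibodies arrive, and I cannot assume that ARP2/3 will be. It can drain out of aldehyde-fixed cells in detergent despite that stubborn pellet. I would then mistake missing protein for a lack of proximity. Saponin is tempting, but I know of no test showing that it helps. What I need is MBS, an amine-to-thiol crosslinker, both ahead of the aldehydes and together with them.

First I'll make PEM from 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂ at pH 6.9. I'll dissolve MBS in dry DMSO and dilute it at the last moment, keeping Tris, glycine and thiols away because they use it up.

Working at room temperature, I'll give leaf pieces 20 minutes in PEM with 400 µM MBS and 0.05% Triton. Next comes an hour in PEM with 200 µM MBS, 0.05% Triton, 2% fresh formaldehyde and 0.5% glutaraldehyde. Those two baths are the essential change.

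After two 10-minute washes in PEM with 0.05% Triton, I'll blot the pieces, freeze them between slides in liquid nitrogen, and crack them between cold blocks. They can then take an hour of gentle shaking in PBS with 0.1% Triton. I'll rinse twice for five minutes in PBS with 0.05% Triton and 50 mM glycine, block, and leave the primaries on overnight at 4°C in that buffer. Probe binding, ligation and amplification will follow the kit.

The case for MBS comes from a single group and was never quantified, so I'll begin with ordinary immunofluorescence, with and without it, at matched settings and with untagged plants. Actin without HA will point to extraction, while neither will point to poor access. I also need to confirm that Myc remains detectable. Then I'll count dots in opened cells, against controls lacking each primary.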